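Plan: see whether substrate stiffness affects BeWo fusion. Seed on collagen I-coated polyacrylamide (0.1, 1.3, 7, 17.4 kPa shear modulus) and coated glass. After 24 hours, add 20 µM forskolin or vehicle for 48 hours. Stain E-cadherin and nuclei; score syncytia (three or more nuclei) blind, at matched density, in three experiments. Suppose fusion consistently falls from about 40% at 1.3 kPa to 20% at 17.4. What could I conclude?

Your two key gels differ about 13-fold in stiffness, with Young's moduli of roughly 4 and 52 kPa, so the mechanical contrast is substantial. Could they also deliver different forskolin doses? As a rough estimate, 1 mL of medium holds 20 nmol, while a gel 100 µm thick and 2 cm² in area occupies 20 µL. That takes up about 2% of the drug, or under 20% even with tenfold partitioning. Diffusion through the gel takes minutes and cAMP rises within minutes, against 48 hours of treatment. Neither depletion nor delay plausibly explains a halving, and 40% fusion leaves room below the ceiling.

Cell packing deserves a closer look. BeWo cells double roughly every one to two days, so 72 hours allows about two doublings, fewer with forskolin. Faster growth of unfused cells on stiff gels could dilute the fused fraction, but going from 40% to 20% that way requires twice the total nuclei, which matching density at scoring would exclude. Soft gels can also encourage mounds, where overlapping nuclei mimic syncytia. That would have to account for half your soft-gel score, which is unlikely with clear E-cadherin borders and low vehicle values. Use z-stacks wherever cells pile up, especially at 0.1 kPa.

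Finally, BeWo is a choriocarcinoma line driven by a drug. However, forskolin engages the cAMP, GCM1 and syncytin pathway that normal trophoblasts use, so there is no particular reason to expect a reversed response. This limits how far you can carry the numbers, without weakening the comparison.

You could conclude that stiffer collagen-coated substrate roughly halves forskolin-induced BeWo fusion at 48 hours, relative to 1.3 kPa. The effect may act through spreading and cell contact, and one endpoint cannot separate slower fusion from a lower plateau. Treat glass as a reference, since its chemistry also differs. A similar direction in normal trophoblasts is a reasonable prediction, which primary cytotrophoblasts on those two gels would test.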